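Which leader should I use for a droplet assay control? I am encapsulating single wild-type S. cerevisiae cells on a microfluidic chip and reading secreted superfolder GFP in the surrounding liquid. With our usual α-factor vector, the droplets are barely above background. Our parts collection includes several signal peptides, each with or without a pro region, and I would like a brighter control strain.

Fuse the Ost1 signal peptide straight to GFP, omitting the pro region. That region mainly rescues posttranslational entry into the endoplasmic reticulum (ER), which cotranslational Ost1 makes unnecessary. Combining them accelerates ER export and works well in Pichia, but in your yeast it lowers secretion, with more GFP sent to the vacuole by Vps10.

Experience differs between labs, so check by immunoblotting cells and medium. For any other cargo, even another fluorescent protein, compare Ost1 alone, Ost1–pro and the complete α-factor leader for both yield and cleavage.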